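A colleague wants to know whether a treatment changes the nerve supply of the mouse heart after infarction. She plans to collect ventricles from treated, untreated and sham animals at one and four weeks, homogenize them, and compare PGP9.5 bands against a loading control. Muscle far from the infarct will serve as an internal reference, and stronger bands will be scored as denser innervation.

A band from homogenized tissue is the sum of what every cell contributed. For PGP9.5, which is the enzyme UCHL1, the largest contributor in mouse myocardium is the cardiomyocyte, at around three quarters in health. The level is elevated at both of her time points, mainly through myocytes again. She could thus score muscle protein as sprouting or overlook nerves that were lost, even with perfectly equal loading. Remote muscle is also an unsafe reference, as the increase reaches it at one week.

She should set tissue aside before homogenizing and double-label sections from all groups, shams included, for PGP9.5 and troponin T. Exposures must match, with an isotype control defining background. Visible myocyte labeling confirms a muscle contribution, though its absence cannot exclude one.

The most promising route to her real question is to add an independent nerve marker, such as tyrosine hydroxylase, and express fiber area outside myocytes relative to myocardial area in corresponding regions. I recommend making that the primary endpoint and keeping the blots as a measure of total myocardial UCHL1.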